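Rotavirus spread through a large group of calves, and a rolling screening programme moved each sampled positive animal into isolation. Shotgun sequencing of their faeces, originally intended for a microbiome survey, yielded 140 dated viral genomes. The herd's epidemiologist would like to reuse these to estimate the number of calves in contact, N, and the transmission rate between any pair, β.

Estimate N and β by approximate Bayesian computation: simulate trees, score them against your dated tree with a tree-shape kernel, and favour parameters that score higher.

These genomes descend from transmissions initially occurring at rate βN per case. Because (cN)(β/c) = βN, opposing errors can hide, while later branching helps separate the parameters. BEAST2 v2.1.3's default-prior birth-death SIR model can overshoot N roughly fivefold and undershoot β roughly tenfold, though it is better for removal and sampling rates.

Evidence is modest and labs differ, so check both methods on comparable simulated alignments.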